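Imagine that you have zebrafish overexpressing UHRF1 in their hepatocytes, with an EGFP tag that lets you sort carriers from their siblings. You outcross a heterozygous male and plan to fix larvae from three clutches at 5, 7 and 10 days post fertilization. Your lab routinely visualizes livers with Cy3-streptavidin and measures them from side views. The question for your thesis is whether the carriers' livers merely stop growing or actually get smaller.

A quick analysis would announce that the liver disappears by day seven. Switch to the green channel, though, and there it is. Streptavidin detects endogenous biotin, and these livers stain on day five but lose that staining by day seven, while the siblings keep theirs. The hepatocytes are probably losing specialized functions, although that is unproven. You have treated every fish identically and still biased one group. Careful hand tracing cannot recover a missing signal, and rejecting unstained fish may reject all your older carriers.

What you should do is measure carriers by EGFP and siblings by Cy3, once you have shown that the two outlines match.

Start at the bench. Fix overnight in 4% paraformaldehyde, dehydrate into methanol, leave overnight at 4°C, and rehydrate. Block for 90 minutes in 3% BSA, then stain with 1:500 Cy3-streptavidin overnight at 4°C. Keep peroxide away, and if processing kills the green fluorescence, use anti-GFP. Photograph the left side in both colors at each age. Process siblings alongside, because their normal staining argues against a failed batch.

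Now comes the crucial check. On day five, carriers show both signals. Trace each left lobe twice, independently, avoiding gut and yolk. Compute d = ln(EGFP area / Cy3 area), average it, and exponentiate. You want that ratio's entire confidence interval close to one, compared with the size change you hope to detect. Plot d against liver size too, and make sure it is flat.

If the labels pass, keep the same assignment on days five, seven and ten. If they fail, cross a separate liver reporter into both groups or turn to histology.

Remember that this rests on one model and assumes that agreement lasts. Examine some day-ten livers anatomically, since dedifferentiated or silenced cells may not be green. Then report projected left-lobe area, name the labels, and present the lost staining as a finding of its own.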